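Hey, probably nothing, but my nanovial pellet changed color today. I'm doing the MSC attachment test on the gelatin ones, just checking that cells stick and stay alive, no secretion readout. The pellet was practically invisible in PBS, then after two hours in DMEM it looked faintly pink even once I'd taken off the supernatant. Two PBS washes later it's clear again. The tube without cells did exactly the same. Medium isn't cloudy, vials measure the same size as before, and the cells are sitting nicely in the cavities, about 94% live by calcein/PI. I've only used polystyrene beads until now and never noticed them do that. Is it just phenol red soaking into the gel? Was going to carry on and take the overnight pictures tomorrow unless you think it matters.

Yes, that's almost certainly phenol red, and I'd carry on. Nanovials are mostly water, so small dyes diffuse into the gel and back out when you wash, while medium also lingers in the cavities. Solid polystyrene beads don't soak up medium that way, which is why you haven't seen it before. The same reversible color in your cell-free tube fits this nicely, and 94% viability with cells sitting in the cavities is a good result.

They'll turn pink again overnight, which is harmless. For tomorrow's pictures:

1. Let the nanovials settle or spin them gently, then rinse into phenol red-free medium or PBS with calcium and magnesium. This lowers fluorescence background while helping the MSCs stay attached.
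2. Stain a fresh aliquot with calcein/PI for 15 to 30 minutes, since today's calcein won't reliably report tomorrow's viability.
3. Take brightfield and fluorescence images with today's settings so you can compare them. The cells may look flatter as they spread along the gelatin, which is a sign of good attachment.

Since the pellet disappears in PBS, spin with the tube hinge facing outward and leave a little liquid behind so you don't aspirate it.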